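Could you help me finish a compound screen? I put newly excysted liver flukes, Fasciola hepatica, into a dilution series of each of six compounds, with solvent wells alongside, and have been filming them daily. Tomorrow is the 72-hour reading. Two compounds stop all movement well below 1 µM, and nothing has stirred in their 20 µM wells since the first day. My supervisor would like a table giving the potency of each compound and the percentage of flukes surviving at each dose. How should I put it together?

Keep tomorrow's plates, because the survival column needs a measurement you have not yet made. A paralysed juvenile can stay alive for days, even at about a thousand times the concentration that halves its movement. Your two best compounds might have killed everything or very little, and the films would look the same.

1. Take the 72-hour reading and express movement relative to solvent wells filmed at that time, since control activity changes during culture. Label each fitted value "IC50 for motility inhibition".
2. Straight afterwards, wash those same flukes three times in phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Leave them for 20 minutes at 37°C in the dark, then image both channels.
4. Count green flukes with no red as viable and red flukes with no green as dead. List any ambiguous ones separately.
5. Confirm that the solvent controls are green and a killing control is red. A suitable one is 40 µM triclabendazole for 72 hours on a susceptible strain. If you did not include one, do so in a repeat run before relying on the figures.
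6. Calculate viability as 100 × viable flukes / flukes examined. Give counts and replicates for every dose, in columns separate from motility.

Stain the weaker compounds too, since a poorer inhibitor of movement can be the better killer. Describe still, green flukes as immobilised but viable at 72 hours, and use "flukicidal" only where death is confirmed. To learn whether they can recover, wash the drug out of parallel wells and continue culture.

If you cannot stain, give the number moving and write "not determined" under survival. More filming will not fill that column, and the evidence on how often immobile flukes survive is too thin to supply a correction factor.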